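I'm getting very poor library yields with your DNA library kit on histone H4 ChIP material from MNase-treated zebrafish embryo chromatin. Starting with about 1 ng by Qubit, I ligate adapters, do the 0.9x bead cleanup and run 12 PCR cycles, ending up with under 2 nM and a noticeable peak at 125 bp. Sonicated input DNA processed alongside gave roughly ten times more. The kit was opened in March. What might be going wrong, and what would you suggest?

The 125 bp peak is almost certainly adapter dimer, suggesting too little ligatable DNA. Your sonicated control argues against a failed kit. In order of likelihood:

1. MNase leaves 3' phosphates and 5' hydroxyls, which end repair may handle incompletely. Pretreat with T4 polynucleotide kinase in ATP-containing ligase buffer for 30 minutes at 37°C, then purify.
2. Adapter is in excess. Dilute it 10 to 25 fold.
3. Short fragments are being lost. Use 1.8x beads before ligation and about 1.1x afterwards.

To distinguish these, run 1 ng of MNase input with and without kinase, using diluted adapter. If both fail, check fragment sizes for overdigestion. If both work, repurify and requantify the ChIP DNA. Try 14 or 15 cycles once dimers are controlled, or a single-stranded prep if yields stay low.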